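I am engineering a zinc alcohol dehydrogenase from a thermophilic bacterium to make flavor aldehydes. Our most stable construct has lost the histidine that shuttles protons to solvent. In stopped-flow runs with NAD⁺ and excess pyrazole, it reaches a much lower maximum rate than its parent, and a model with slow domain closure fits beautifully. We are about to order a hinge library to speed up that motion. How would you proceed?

Hold the order until you know that closure is slow. A model with slow proton loss after pyrazole binds could fit equally well, and losing that histidine makes it plausible. No excess of pyrazole accelerates a reaction within an already formed complex.

Change the trapping chemistry instead. Try trifluoroethanol, which needs no adduct, and caprate, which needs no deprotonation, alongside pyrazole. Verify that they bind. Mix each protein with NAD⁺ plus trap, vary both concentrations, and record tryptophan emission at 320–340 nm with 295 nm excitation. Extrapolate the rates to saturation in both ligands, then compare construct with parent for each trap.

Assuming these ligands bind the closed enzyme, they all share one pair of closing and reopening constants. If only pyrazole shows the large defect, your library would target the wrong step. If all three give the same low limit, slow closure is a reasonable reading.

For numerical constants, fit the integrated mechanism globally to the quickest trap's traces, allowing each species its own brightness. Treat the values as provisional, because trapping may still contribute.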